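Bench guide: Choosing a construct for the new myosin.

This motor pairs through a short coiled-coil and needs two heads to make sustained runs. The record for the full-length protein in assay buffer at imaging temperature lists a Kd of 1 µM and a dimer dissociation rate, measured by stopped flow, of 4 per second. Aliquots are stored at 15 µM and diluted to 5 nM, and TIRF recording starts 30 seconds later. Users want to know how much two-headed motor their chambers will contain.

Dimers from a concentrated aliquot can outnumber the equilibrium prediction if they survive the time needed for loading. Here their measured lifetime is 1/k_off, or a quarter of a second, so the standard equilibrium treatment applies.

1. Confirm the timing. Any excess shrinks as exp(−k_off·t), which is exp(−120) when recording begins. Faster pipetting would recover nothing useful. This conclusion is safe because the rate was measured under assay conditions, whereas one guessed from Kd would not justify it.
2. Use the chamber concentration, C = 5 nM, because the sample has already relaxed. The monomer concentration is M = (Kd/4)(√(1 + 8C/Kd) − 1), or 4.95 nM.
3. Expect few sustained runs. Only about 1% of chains are in dimers, and those pairs are short-lived.
4. Build a stabilized dimer to study walking. Preserve the native coiled-coil geometry, since the junction can alter speed and stepping.
5. Report the results as properties of the engineered construct until you can check them against native protein, because movement alone does not establish native behavior.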